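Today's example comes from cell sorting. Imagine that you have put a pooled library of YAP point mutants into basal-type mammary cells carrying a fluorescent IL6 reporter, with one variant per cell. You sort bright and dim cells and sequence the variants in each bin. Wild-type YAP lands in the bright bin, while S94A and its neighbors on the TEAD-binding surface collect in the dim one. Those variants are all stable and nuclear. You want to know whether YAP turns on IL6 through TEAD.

Your screen has mapped a surface that YAP needs, but it has not told you who uses that surface. Neighboring mutations can all disturb the same set of partners, so their agreement does not single out TEAD. S94A also weakens association with serum response factor, or SRF, and it can abolish IL6 induction in cells where removing TEAD raises IL6.

The deciding experiment, then, keeps YAP wild type and takes TEAD away.

First, measure which TEAD paralogs the reporter line expresses, and knock them down together with stable shRNA. That will often mean TEAD1, TEAD3 and TEAD4.

Second, put empty vector or wild-type YAP into both control and knockdown cells. Add an SRF knockdown pair if you can.

Third, confirm that CYR61 and ANKRD1 transcripts fall. If they don't, the experiment tells you nothing. CTGF won't serve, because both factors drive it.

Fourth, record mean fluorescence on a linear scale, and check endogenous IL6 too. Subtract vector from YAP in each background, then divide the knockdown difference by the control difference. Look at the raw values in case the baseline moved. A ratio near zero in healthy cells supports a need for TEAD, and one near or above one argues against it. Anything between could be partial dependence or incomplete knockdown.

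Fifth, restore shRNA-resistant TEAD to check specificity. Include versions that cannot bind DNA or YAP, which tell you whether the transcriptional complex is involved.

Should TEAD prove dispensable, find factors whose targets are enriched among genes induced within hours of YAP activation, and deplete each. Ask whether S94A weakens binding to your candidate, and whether losing the candidate reduces YAP occupancy at target promoters.

Remember that residual TEAD may still act, and that binding in lysates can be indirect. The evidence for SRF is thin and confined to basal-type mammary cells, so let your own SRF knockdown test it.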